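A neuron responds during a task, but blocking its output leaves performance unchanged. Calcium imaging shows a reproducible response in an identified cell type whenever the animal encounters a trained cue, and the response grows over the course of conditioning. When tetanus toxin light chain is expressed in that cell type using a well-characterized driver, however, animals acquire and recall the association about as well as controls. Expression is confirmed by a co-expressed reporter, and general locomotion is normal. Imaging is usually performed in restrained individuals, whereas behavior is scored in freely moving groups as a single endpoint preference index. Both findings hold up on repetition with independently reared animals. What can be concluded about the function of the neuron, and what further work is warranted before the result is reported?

The neuron carries a cue response that changes during conditioning, but there is no evidence yet that its output is needed in this assay. That does not establish that it has no role. I would work through these possibilities in order:

1. The block may be incomplete. A reporter confirms expression only, and tetanus toxin spares gap junctions and may spare some peptide release. Stimulate the neuron while recording a downstream partner, with and without toxin, and repeat the behavior with an electrical silencer.
2. Other neurons may compensate. Silence acutely during training and recall separately, then together with a likely parallel pathway.
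3. The endpoint may hide a contribution. Use weaker training, lower cue intensity and longer retention intervals, and track individual choices.
4. The response may reflect restraint, arousal or repeated exposure. Image unpaired and cue-only controls, and check that animals learn under imaging conditions.

Before reporting, I would prioritize validating the block, running the unpaired control and trying acute silencing with submaximal training. If performance remains intact, report a learning-related response in a neuron whose output is dispensable under these conditions, with a confidence interval showing how large a deficit you can exclude. The signal may serve another behavior, and redundancy should remain a hypothesis unless combined silencing demonstrates it.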